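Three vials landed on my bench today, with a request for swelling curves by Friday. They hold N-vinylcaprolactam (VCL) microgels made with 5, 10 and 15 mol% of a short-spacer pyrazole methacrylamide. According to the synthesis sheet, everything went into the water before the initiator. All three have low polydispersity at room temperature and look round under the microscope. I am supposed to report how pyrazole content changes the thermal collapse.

The percentages on these labels describe the feed, and the particles may be much richer in comonomer. It is tempting to assume that the quick methacrylamide makes a core which VCL then coats. With pyrazoles so near the backbone, though, VCL can be left out altogether. I should allow for roughly double the intended content in the lower two vials and nearly pure, unresponsive comonomer in the third. Their tidy appearance cannot rule that out.

So my horizontal axis has to be measured. I will dialyze and dry some of each, weigh out m grams, and run proton NMR in deuterated chloroform with a known amount of benzyl benzoate. I want a pyrazole resonance above 6 ppm, away from both poly(VCL) and the standard.

Writing I for integral and H for proton count, I get comonomer moles from n = n_standard × (I/H)/(I_standard/H_standard). With comonomer molar mass M and crosslinker ignored, VCL moles are v = (m − nM)/139.2. I will plot against n/(n + v).

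Before booking full ramps, I will size each sample at 20 and 50 °C. No change, together with no poly(VCL) resonances, means exclusion. Growth with rising polydispersity would point to aggregation, which might hide shrinkage. I will verify any collapse through turbidity and the fading of poly(VCL) resonances in heavy water, then see whether cooling reverses it.

If we need responsive particles at a true 15 mol%, I will propose a long-spacer pyrazole methacrylate, which should incorporate as fed. Keeping this monomer means lowering the loading or adding it some three minutes after initiation. The delay only lessens enrichment, so I would adjust it against composition and image the new particles in case their shape changes.

My report should stay cautious about the cause. Excessive chain hydrophobicity is an unproven explanation, and swapping monomers changes the polymerizable group as well as the spacer.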